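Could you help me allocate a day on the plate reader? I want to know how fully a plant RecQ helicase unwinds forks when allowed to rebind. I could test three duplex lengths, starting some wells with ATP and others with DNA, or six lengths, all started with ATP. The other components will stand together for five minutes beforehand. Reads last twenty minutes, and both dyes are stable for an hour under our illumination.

Photobleaching would be most people's concern, but your dyes comfortably outlast the read. I would think harder about those five minutes, when the enzyme has just one of its two substrates. Such a wait isn't necessarily neutral, because the state in which a protein enters a reaction can affect how far the reaction gets.

Starting every well with ATP means that your helicase always waits on DNA. Its yeast relative Hrq1, even as pure monomer, can unwind about 30% of a fork after that treatment and about 70% after waiting with ATP. The explanation is unknown and the evidence covers one enzyme, so for yours this is only a suspicion. If it applies, though, the six-length series would read low and suggest an unduly feeble motor.

Take the three lengths and compare mixing orders. Preincubate with DNA in one set and with ATP and magnesium in the other, matching time and temperature. Reasonable final concentrations are 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Compare fitted amplitudes and rates. If they differ, report each with its order. If they agree and remain low, then investigate reannealing, inactivation and ATP depletion.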